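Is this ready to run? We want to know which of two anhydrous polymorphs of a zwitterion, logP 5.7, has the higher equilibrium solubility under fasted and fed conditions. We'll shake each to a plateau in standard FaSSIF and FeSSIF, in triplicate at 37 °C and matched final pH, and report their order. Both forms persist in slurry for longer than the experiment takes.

Most readers will ask about conversion between forms, but yours outlast the measurement. The subtler issue is that an incomplete imitation of a biological fluid can hold a different amount of solute from the original. Standard media omit fatty acids, and oleic acid can roughly halve fasted solubility for this kind of molecule, with fed shifts that reverse with pH. That can exaggerate predicted fasted exposure, which is why food-effect modellers should fit standard and lipid-supplemented pairs separately.

To spoil a ranking, however, the medium would have to treat the two forms differently. Once dissolved, they are the same molecule. Their order is set by crystal free energy, and the less stable form is the more soluble whichever micelles surround it.

So go ahead with the standard media. Run the forms side by side, assay the clear supernatants, and report the order with its replicate uncertainty.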